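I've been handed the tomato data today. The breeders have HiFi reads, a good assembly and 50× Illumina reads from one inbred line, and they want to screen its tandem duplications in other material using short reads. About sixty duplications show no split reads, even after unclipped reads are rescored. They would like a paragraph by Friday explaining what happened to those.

A quick reply blaming identical copies would confuse having no informative reads with having no informative sequence. In humans, roughly three quarters of these cases have distinctive junctions, generally starved of accurate reads. I can't assume that proportion in tomato, so I need to measure both properties.

My alleles must be right first, or good reads will look faulty. I'll take duplications at least 4 kb apart with 2 kb flanks, each showing one event of the expected length, at least three closely matching spanning HiFi reads and no residual variants.

For distinctiveness, I'll generate every read-length window over a breakpoint and find the proportion that prefers the reference with just the duplication inserted over the untouched reference. Below 0.3 is low, and 0.5 upward is high.

For coverage, I'll map our Illumina reads onto those alleles and count flawless crossings. The line is inbred, so supported homozygous duplications are my baseline. High distinctiveness with scarce crossings would implicate sequencing, and matched reads simulated from the assembly should then restore support. Friday's paragraph will give each class's share.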